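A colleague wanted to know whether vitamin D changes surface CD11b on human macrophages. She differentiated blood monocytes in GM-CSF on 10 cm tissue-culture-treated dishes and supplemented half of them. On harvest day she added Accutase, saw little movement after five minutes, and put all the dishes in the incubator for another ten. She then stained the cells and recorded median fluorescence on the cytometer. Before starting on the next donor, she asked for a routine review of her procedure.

The step to change is the move to the incubator. On tightly attached mouse GM-CSF macrophages, that much warm Accutase removes part of the CD11b signal, probably by proteolysis, whereas ten minutes at room temperature leaves it near enzyme-free levels. Her medians may therefore reflect the harvest as well as the vitamin, and supplemented cells need not lose the same share as controls. The mouse evidence is limited, and human cells need their own check.

For the next donor, she should rinse with calcium- and magnesium-free PBS and apply 4 mL of room-temperature Accutase for ten minutes on the bench. Loose cells go into cold medium with 10% serum. However many remain, she should gently scrape them into cold PBS and combine the fractions.

She should also harvest parallel dishes from both conditions with EDTA on ice for 15 minutes, followed by scraping. Within matched live-cell gates, she can divide the Accutase intensity by the EDTA intensity, comparing viability and subsets as well. A ratio below one by more than replicate variation calls for shorter digestion or EDTA.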